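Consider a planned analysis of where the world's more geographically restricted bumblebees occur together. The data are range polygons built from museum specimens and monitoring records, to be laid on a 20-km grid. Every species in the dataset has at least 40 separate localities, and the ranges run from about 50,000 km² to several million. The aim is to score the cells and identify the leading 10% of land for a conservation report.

Weight each species by the inverse of its range area, 1/A, and sum those weights over the species present in each cell. This is rarity-weighted richness. A bee occupying 50,000 km² contributes twenty times as much to a cell as one occupying a million, which is the contrast the index is intended to express.

The weighting needs more thought when many ranges are merely small buffers around single localities. Those species pile large weights into a handful of cells and tend to produce numerous isolated hotspots, and a constant is then added to A to soften them. In this dataset, however, every range rests on dozens of localities, and even the smallest covers more than a hundred cells. No single-locality buffers enter the sum, so the ordinary formula applies.

Measure all areas in the same units, calculate the sums and project the result to equal area. Then rank the land cells by score, take them from the top until they make up a tenth of the land, and report these as the centers of bumblebee rarity.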